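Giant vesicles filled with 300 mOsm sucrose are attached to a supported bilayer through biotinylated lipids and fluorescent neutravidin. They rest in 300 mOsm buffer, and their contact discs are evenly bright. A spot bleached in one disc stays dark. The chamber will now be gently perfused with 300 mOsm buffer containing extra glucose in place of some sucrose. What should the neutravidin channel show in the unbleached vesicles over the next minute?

Start from the source of the signal. Background-subtracted brightness I is proportional to the number of linkers N divided by the adhered area A. With linkers conserved, I₁/I₀ = A₀/A₁.

Next, ask what could change the area or rearrange the linkers. A hyperosmotic bath draws water out of a vesicle, partly into the adhesion gap. Blisters open when the osmotic pressure jump ΔΠ exceeds roughly c√(k·kBT), where c is bond density, k is bond stiffness and kBT is thermal energy. They stretch bonds and push them aside, leaving dark holes even in layers that show no bleaching recovery.

That pressure jump is proportional to the change in osmolarity. Here the bath goes from 300 to 300 mOsm, and neither sugar crosses the membrane appreciably within a minute. Thus ΔΠ is essentially zero, and no expelled water loads the bonds.

It follows that A₁ = A₀ and I₁ = I₀. The ordinary reading of the bleaching test applies: the linkers stay put. Predict evenly bright discs of unchanged size, and apply the usual correction for imaging-induced fading.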